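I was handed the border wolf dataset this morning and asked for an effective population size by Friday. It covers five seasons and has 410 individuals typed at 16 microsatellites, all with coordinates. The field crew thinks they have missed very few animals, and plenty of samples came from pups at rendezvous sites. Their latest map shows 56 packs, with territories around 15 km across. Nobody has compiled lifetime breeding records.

I need to thin those families before estimating from sibships. A 25 km cutoff feels safer, but in a sample this complete it could cut the estimate by a third or so, although theory predicts a rise. I'll match the territories instead, dropping one of each first-degree pair within 15 km before running COLONY. Support for that reversal is limited, so I'll also report 10 and 25 km, with sample sizes. Without breeding records, pack number is my demographic benchmark, and I'll favour the distance that lands near 56.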